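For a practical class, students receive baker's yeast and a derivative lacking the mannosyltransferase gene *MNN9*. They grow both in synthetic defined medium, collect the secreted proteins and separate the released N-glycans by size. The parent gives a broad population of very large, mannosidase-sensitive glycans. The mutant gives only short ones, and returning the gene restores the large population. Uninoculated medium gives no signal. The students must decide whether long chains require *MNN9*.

Question 1. When can defined medium conceal a transferase's contribution?

It does so when the parent makes no product there. Wild-type *Aspergillus fumigatus*, for example, displays Och1-dependent glycans in Sabouraud broth but matches its mutant in minimal medium.

Question 2. Which observation rules that out here?

The parent yeast made long chains in the medium used, so the pathway was operating.

Question 3. What should the students conclude?

Loss on deletion, restoration and a clean blank show that these chains require *MNN9*. They need neither another medium nor constitutive expression.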